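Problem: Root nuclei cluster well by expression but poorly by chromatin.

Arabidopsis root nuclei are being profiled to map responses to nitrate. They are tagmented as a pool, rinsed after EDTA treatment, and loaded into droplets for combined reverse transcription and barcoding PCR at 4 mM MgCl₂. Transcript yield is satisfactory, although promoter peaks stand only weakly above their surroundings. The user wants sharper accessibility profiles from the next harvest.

Rinsed nuclei can still carry Tn5 and free adapters, which probably generate genomic background in magnesium-rich droplets. Simply reducing magnesium costs transcripts.

Leave MgCl₂ at 4 mM. Before loading, add a duplex your primers cannot amplify (1 µM final) to divert Tn5, and an adapter-complementary oligonucleotide with a blocked 3′ end (0.5 µM final) to curb mispriming. The fraction of reads in peaks should approach its 2 mM value without RNA loss. Evidence comes from mouse cells, so check both readouts against additive-free 2 and 4 mM aliquots sequenced equally.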